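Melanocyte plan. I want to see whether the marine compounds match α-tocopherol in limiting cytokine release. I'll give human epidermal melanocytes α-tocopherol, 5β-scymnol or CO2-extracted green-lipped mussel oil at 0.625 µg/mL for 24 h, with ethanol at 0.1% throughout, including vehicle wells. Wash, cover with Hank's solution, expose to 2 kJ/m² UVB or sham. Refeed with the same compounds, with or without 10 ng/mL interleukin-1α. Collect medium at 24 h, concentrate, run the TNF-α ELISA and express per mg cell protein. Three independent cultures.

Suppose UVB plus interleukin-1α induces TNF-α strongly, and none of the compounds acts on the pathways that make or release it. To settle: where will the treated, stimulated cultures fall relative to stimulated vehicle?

With no action on TNF-α production or release, the treated cultures should match stimulated vehicle.

A compound could still lower TNF-α by screening out UVB, and α-tocopherol does absorb near 290 nm. However, 0.625 µg/mL is only about 1.5 µM, giving an absorbance of roughly 0.001 through a few millimetres of liquid. I also wash before irradiating, and what stays in the cells is too little to shade them with any of the three. Ethanol and handling are the same throughout, so every stimulated well receives effectively the same stimulus.

All three treated groups should therefore sit level with stimulated vehicle in TNF-α per mg protein, within culture-to-culture variation, and well above unstimulated sham.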